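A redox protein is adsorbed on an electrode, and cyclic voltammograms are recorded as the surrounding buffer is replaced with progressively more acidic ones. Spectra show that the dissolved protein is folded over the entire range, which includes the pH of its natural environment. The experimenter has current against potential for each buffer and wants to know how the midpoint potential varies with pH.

A hasty plot of every apparent midpoint could assign the remnants of an inactivated film to the native protein. Folding in solution does not guarantee survival on a surface, and any permanent damage carries into all later scans.

The remedy follows from the signal's origin. A baseline-subtracted peak on a current-potential plot has area S = nFAvΓ. Here n is electrons per molecule, F is Faraday's constant, A is electrode area, v is scan rate and Γ is electroactive coverage. At fixed scan rate, S counts working molecules.

Suppose a fraction h survives handling and a fraction a survives the acid. Returning to the starting buffer removes reversible pH effects, so R = Sfinal/Sinitial = ha. Identical swaps at constant pH give Rcontrol = h. If the losses are independent, a = R/Rcontrol. Because the damage may be permanent, proceed in this order.

1. Secure essential measurements where the wave is stable.
2. Move toward acid in small increments, making each round trip with a fresh film. Values of a near one, with clear waves at the test pH, define the usable range for this protein on this surface only.
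3. Reject midpoints from collapsed waves, and abandon films that fail to recover.
4. At the failing pH, confirm solution integrity by circular dichroism and visible absorption. Use a dialysis membrane to exclude escape and added salt to probe reversible electrostatics. Loss that persists implicates the surface.
5. Look for retained protein by surface infrared spectroscopy. A shifted amide I band with lost electroactivity suggests altered structure, although orientation also affects bands. This mechanism rests on sparse evidence, and some proteins are unaffected.
6. Below the limit, try preincubating with a surface-tolerant redox partner and trapping both under the membrane. Scan at a few mV/s, since fast scans can hide mediation. Compare with each protein alone, a non-partner and a redox-inactive variant. The mediated peak's position reflects kinetics, so leave it off the midpoint plot.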